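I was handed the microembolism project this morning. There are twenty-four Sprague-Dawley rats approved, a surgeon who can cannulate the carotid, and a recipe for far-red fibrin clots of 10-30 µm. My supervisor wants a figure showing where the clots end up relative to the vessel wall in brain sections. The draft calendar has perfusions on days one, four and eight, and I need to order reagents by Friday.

Before I can locate a clot, it has to exist. That calendar would suit mice or plastic beads, but in rats small fibrin clots can be undetectable anywhere in the sections by day one. I could spend every animal on blank slides.

I will move the sampling into the first hours. The basis for fast clearance is slim, so I will check our recipe with a pilot at 0, 1, 3, 6 and 24 hours. Time zero will also tell me whether the dye survives histology.

A missed injection would look like clearance, so I need green polystyrene beads in the same syringe, counted and kept sparse because they block vessels too. I will exclude brains with hardly any. With R as clots divided by beads in the same sections, my fraction remaining is R(t)/R(0), possibly inflated by fragments.

The remaining rats go to times when clots are still plentiful. Intravenous lectin and a laminin stain will let me score them as luminal, outside the lumen but within laminin, or beyond it. Any day-eight panel will probably have to be about beads.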